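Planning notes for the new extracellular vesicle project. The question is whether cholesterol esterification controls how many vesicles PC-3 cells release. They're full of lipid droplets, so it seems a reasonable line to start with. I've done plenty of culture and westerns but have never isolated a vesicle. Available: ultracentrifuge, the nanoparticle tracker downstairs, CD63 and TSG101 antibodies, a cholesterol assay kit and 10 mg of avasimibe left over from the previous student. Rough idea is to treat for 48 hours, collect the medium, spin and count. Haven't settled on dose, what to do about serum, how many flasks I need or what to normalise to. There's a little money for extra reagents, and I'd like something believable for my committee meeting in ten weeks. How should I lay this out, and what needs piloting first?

I'll aim for three independent experiments measuring particles per viable cell, piloting dose and yield first.

1. In weeks 1 and 2, I'll make 10 mM avasimibe in DMSO (about 2 ml) and test 1, 2.5, 5 and 10 µM for 48 hours. I want the lowest dose that depletes esters (total minus free cholesterol) with about 95% viability. I'll use collection medium, since serum affects potency.

2. In weeks 2 to 4, I'll get tracker training and pilot two T175s per condition in 5% vesicle-depleted serum, alongside cell-free medium with and without drug. If background dominates, I'll collect serum-free for the final 24 hours, rechecking viability.

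3. For isolation, I'll spin at 300 g for 10 minutes, 2,000 g for 20, 10,000 g for 30 and 100,000 g for 90, then wash and resuspend in 100 µl filtered PBS. The pellet may be invisible, so I'll mark the tube.

4. In weeks 5 to 8, I'll run the replicates against matched DMSO, counting cells at harvest and keeping tracker settings fixed. I'll blot equal cell equivalents for CD63 (non-reducing), TSG101 and calnexin for contamination.

That leaves two weeks spare. The money goes on depleted serum, anti-calnexin and SOAT1 siRNA or a second inhibitor (pactimibe or Sandoz 58-035), because avasimibe alone can't establish that esterification is responsible. It can also suppress glucosylceramide synthase and raise ceramide, which promotes vesicle budding. That suppression occurs in activated T cells but is uncertain in PC-3, so I'll freeze cell pellets. If only avasimibe changes release, I'll have their hexosylceramide and ceramide measured and try the selective synthase inhibitor eliglustat.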